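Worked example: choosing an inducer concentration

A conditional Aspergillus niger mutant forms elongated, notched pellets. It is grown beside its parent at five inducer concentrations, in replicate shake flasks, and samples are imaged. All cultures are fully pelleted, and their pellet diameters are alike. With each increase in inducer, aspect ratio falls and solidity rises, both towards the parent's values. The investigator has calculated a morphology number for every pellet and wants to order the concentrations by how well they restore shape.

Rank the concentrations by morphology number, placing first the one closest to its matched parent. For each pellet, MN = 2√A × S / (√π × D × AR), where A is area, S is solidity, D is maximum diameter and AR is aspect ratio. Average within each flask, find the difference from the parent at the same concentration, and estimate intervals with flasks as the replicates. Report neighbouring concentrations as tied when the data cannot separate them.

This score becomes unreliable when its components oppose each other. Because it approximates (S/AR)^1.5, it stands still if solidity and aspect ratio decline in proportion. That can happen during partial rescue, when scattered tufts of normal hyphae fray the margin of a pellet that is becoming rounder. Such cultures must be ranked on the separate measurements, with their margins checked by microscopy.

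In the present example, however, solidity climbs as aspect ratio declines. Both changes raise MN, so nothing cancels. Size and the extent of pelleting, which the score ignores, do not differ. The single number is therefore a fair summary.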